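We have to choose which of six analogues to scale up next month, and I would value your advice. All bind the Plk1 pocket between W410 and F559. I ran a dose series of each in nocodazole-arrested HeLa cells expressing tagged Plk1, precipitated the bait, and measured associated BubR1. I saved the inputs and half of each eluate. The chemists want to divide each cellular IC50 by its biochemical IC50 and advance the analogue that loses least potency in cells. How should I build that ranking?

Your ranking is only as good as the cellular IC50 values, and BubR1 may make those too low. It needs a phosphate from Cdk1 to bind, and Plk1 inhibition can deplete that phosphate, probably by interrupting positive feedback on Cdk1. This alone may remove a third to over half of the signal, enough to mimic an IC50. Nocodazole does not rule it out, nor would okadaic acid. If your analogues differ in this effect, their order could change.

1. Rerun the saved material for PBIP1/CENP-U, a partner that Plk1 primes directly. Your gel must separate its phosphorylated forms, and your antibody must detect them.
2. At every dose, take R as the background-subtracted, slow-migrating PBIP1 divided by precipitated bait. Convert this to F = R(dose) / R(vehicle).
3. Score shifted and unshifted PBIP1 separately in the inputs. Polo-box ligands can alter Plk1 kinase activity, so self-priming may suffer too. Where the shifted form drops, repeat with shorter treatment or keep to lower doses.
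4. Repeat the series with F559D Plk1. First verify in vitro that it resists each analogue and still binds phosphopeptide, allowing for slightly weaker affinity. Its F should remain close to 1. A decline despite full resistance marks indirect or off-target action. This bait can prime PBIP1 itself, so step 3 remains necessary.
5. Fit wild-type 1 − F against concentration using conditions that pass both checks. Divide each resulting IC50 by its biochemical value, and favor the smallest ratio, treating differences within replicate error as ties.
6. For analogues that disturb the mutant, show 1 − F(wild type) / F(F559D) as provisional only. Nobody should commit a scale-up on this untested formula, which presumes the same multiplicative indirect loss in both lines.

The underlying evidence covers little chemical ground, and reports from different labs conflict. Before the decision, probe the F559D precipitates for BubR1 to learn how much your original curves were affected.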